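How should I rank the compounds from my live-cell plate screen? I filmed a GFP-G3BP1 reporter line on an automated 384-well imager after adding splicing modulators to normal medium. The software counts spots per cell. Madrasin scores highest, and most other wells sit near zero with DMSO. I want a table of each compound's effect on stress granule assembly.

Rerun the plate with duplicate wells receiving 0.25 mM arsenite for the last 30 min, and rank those against DMSO plus arsenite. Splicing inhibition suppresses canonical granules, which cannot register when controls already score zero. Titrate pretreatments, as few lines have been examined.

Your spot counter also cannot tell what it is counting. Madrasin spots contain G3BP1 but lack eIF3b, eIF4B and RPS6, and withstand cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h). Apply those stains and drugs to your hits beside arsenite controls, labeling the spots "stress-like granules" meanwhile.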